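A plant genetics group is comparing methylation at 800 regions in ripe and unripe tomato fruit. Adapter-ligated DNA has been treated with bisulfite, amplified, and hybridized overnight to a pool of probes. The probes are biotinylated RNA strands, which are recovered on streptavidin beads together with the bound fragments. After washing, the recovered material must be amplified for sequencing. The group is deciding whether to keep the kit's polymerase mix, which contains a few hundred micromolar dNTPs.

The kit's mix is appropriate, as becomes clear from asking how the targets are selected.

Nucleotide concentration deserves special attention when selection depends on Stoffel fragment and Ampligase turning an inversion probe into a circle on converted DNA. Generous dNTP can then shift the products toward those lacking the intended insert. The starting remedy is an overnight fill of 16 hours at about 50 °C with 5–50 nM dNTPs, although roughly half of an unbalanced panel may remain poorly covered. This behavior is not seen everywhere, and it should be confirmed by comparing insert fraction and target coverage across concentrations.

Biotinylated baits select by hybridization alone. They are neither extended nor ligated, so empty probe circles cannot compete with the tomato fragments. The polymerase merely copies what the beads have retained, and it needs a normal nucleotide supply to do so.

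The group should follow the kit instructions, control the wash temperature carefully, and use the fewest cycles that give enough library. On-target fraction, duplication rate and depth per region are the usual quality checks.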